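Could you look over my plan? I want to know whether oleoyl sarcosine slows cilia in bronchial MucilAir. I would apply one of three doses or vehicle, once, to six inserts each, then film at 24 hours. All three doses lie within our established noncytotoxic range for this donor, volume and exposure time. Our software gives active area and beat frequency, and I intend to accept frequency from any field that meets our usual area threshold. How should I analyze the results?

Your area check is enough. Ciliary videos can give high readings from largely dead MucilAir when a surfactant dose is cytotoxic, which is why potentially lethal doses call for survival measurements on the filmed inserts. Your doses are already known to leave this tissue alive under these conditions.

Film at a constant temperature and apply your threshold as planned. Average frequency over the accepted fields of each insert, and average active area over all its fields. Then compare each dose with vehicle, treating the insert as the replicate.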